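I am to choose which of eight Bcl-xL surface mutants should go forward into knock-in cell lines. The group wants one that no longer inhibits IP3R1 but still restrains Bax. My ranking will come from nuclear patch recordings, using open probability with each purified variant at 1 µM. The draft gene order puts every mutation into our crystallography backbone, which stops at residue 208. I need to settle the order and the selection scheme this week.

I should move the panel into full-length Bcl-xL, residues 1–233, and get wild type working first. Without its anchor, even wild type has no detectable effect on IP3R1 at 1 µM, so every variant could look like the mutant we want. Good folding is no reassurance, since the short backbone is helical and more heat-stable. Nor can I appeal to purified anchorless Bcl-2, which does inhibit.

I'll express the proteins in E. coli with N-terminal His6 tags and purify them over nickel. Each batch gets an intact mass. Soluble preparations are sometimes clipped in the tail, unnoticed by tag or gel, and I could end up blaming a mutation for a production fault. If I find clipping, I'll try inclusion bodies or nanodisc-inserted cell-free protein. Both give the complete chain, but channel activity isn't established for either, so wild type must prove itself by the same route.

Next come dye-loaded liposomes, with 100 nM Bax, 20 nM Bim and 8–500 nM of each variant, scaled to release without Bcl-xL. Wild type should cut release by half at around 20 nM. This checks membrane activity and tells me which mutants still restrain Bax.

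For patching, I'll use matched protein doses in 200 nM Ca²⁺, 5 mM ATP and 1 µM IP3, with vehicle and purified anchorless Bcl-2 as controls. Going to 10 µM IP3 would erase the inhibition I'm ranking. I'll add 100 nM IP3 to look for sensitization, since reports of it remain unresolved.

Short wild type goes alongside. If it matches the long form, it's usable in these conditions. If it alone fails, I'll try higher doses before calling it inactive. If both fail, I'll revisit the liposomes, agonist and Bcl-2 control.

Behavior in cells will need its own test. I'll nominate only intact, full-length mutants that retain liposome activity and lose channel inhibition beside a working wild type.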